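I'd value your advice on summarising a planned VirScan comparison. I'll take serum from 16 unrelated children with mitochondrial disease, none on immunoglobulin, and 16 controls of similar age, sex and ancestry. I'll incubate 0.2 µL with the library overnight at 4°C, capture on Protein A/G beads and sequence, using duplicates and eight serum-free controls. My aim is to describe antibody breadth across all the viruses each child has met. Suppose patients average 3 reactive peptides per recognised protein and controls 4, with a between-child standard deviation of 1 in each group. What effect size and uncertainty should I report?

I start with the arithmetic. The difference is one peptide per recognised protein, and its standard error is the square root of 1/16 + 1/16, or 0.35. With 30 degrees of freedom, the 95% margin is 0.72.

Could HLA class II differences create that gap? They influence which epitopes a child targets, but an allele that favours some peptides disfavours others, and this measure averages over many proteins and viruses. To explain a whole standard deviation, HLA would need both a strong effect on overall breadth and a marked imbalance between groups. That seems unlikely in unrelated children of similar ancestry, and ordinary HLA variation is already included in the between-child spread.

I also wonder about exposure, since chronically ill children may meet different viruses. Counting peptides per recognised protein removes much of the dependence on how many infections each child has had. Timing and repeat infections could still contribute, but that affects the explanation for the difference more than its description.

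I would report that patients recognised 1.0 fewer peptide per recognised protein (95% confidence interval 0.28 to 1.72 fewer; t = 2.83, p ≈ 0.008), or 25% below the control mean. Cohen's d is −1.0, and Hedges' g is −0.97, with an approximate interval of −1.7 to −0.25. Use one value per child after combining duplicates, and describe the result as narrower recognition of linear viral epitopes within recognised proteins, with the true difference anywhere from small to large.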